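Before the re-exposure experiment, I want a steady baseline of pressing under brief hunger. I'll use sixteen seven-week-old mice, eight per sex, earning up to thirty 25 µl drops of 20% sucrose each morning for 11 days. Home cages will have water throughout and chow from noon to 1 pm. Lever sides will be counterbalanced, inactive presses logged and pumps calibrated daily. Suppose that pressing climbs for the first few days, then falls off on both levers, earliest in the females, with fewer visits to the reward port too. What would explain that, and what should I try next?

I first ask what a press requires: a mouse that wants sucrose and is fit to work for it. Satiety could reduce pressing, but thirty drops contain only 0.15 g of sucrose, about 0.6 kcal against a daily need of roughly 10 to 15. Learning which lever works would reduce inactive presses while sparing active ones. Losing both, along with port visits, makes me suspect the animals' condition.

Chow from noon to 1 pm means 23 hours without it, and around 20 by each morning session. That is severe restriction. Young mice abruptly given one hour generally cannot eat enough to maintain weight. Hunger and learning would raise pressing initially, then depleted reserves would bring lethargy, hypothermia and torpor, probably first in the smaller females.

I read this as progressive starvation, which could become fatal within the 11 days, so I would not run this schedule. If it has started, I would stop, restore food, provide warmth, check weights and temperatures, and involve veterinary staff today. For brief hunger, I would remove chow for only one or two hours before each session and leave it available otherwise. I would weigh daily against preset humane limits and establish the baseline in fully recovered or new mice.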